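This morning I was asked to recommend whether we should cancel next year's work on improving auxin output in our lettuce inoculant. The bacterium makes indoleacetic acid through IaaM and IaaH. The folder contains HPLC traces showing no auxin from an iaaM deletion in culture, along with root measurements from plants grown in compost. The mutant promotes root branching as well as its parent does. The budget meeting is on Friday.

A quick "cancel" would mistake a dispensable gene for a dispensable hormone. IaaM only supplies indole-3-acetamide. If roots or compost microbes supply it too, IaaH could keep making auxin in the pots, however blank the culture traces look.

So my priority is an in-frame iaaH deletion in the same parent, tested beside the parent and the iaaM mutant in that compost. I'll also feed all three a noninhibitory dose of the amide, measuring auxin and root response. Solvent and amide-only controls are essential, because plants can convert it themselves.

If only iaaH loss reduces branching, and feeding restores auxin in the iaaM mutant but not the iaaH mutant, outside precursor is the likely explanation. If both deletions reduce branching, I'd favor internal synthesis. If neither does, cancellation is reasonable. I'll check by complementing iaaH, counting root colonizers and assaying the compost for both compounds.

I have no evidence yet that our compost supplies the amide. On Friday I'll call auxin's role unresolved and ask to defer the decision.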